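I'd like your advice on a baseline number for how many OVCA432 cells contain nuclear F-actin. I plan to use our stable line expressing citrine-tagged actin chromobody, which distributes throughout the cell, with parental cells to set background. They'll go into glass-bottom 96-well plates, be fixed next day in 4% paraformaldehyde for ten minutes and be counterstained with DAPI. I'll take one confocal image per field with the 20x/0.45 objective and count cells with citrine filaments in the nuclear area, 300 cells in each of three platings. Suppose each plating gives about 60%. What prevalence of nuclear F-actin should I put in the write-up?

Let's ask when overlap with DAPI means that something is inside the nucleus. It works when the probe is confined to nuclei, or when the optical section is much thinner than the nucleus. Our chromobody labels actin throughout the cell, so we depend entirely on the optics.

At a numerical aperture of 0.45, our section is roughly 4 to 6 µm thick, and thicker with an open pinhole. A spread cell's nucleus is also only roughly 3 to 6 µm tall, with cortex and stress fibres lying within about a micrometre above and below it. We therefore collect those fibres along with the nuclear interior. They are common and usually much brighter than nuclear filaments, so they could supply most of our positives. Parental cells reveal only autofluorescence, and three platings simply repeat the same misassignment.

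We shouldn't report 60% as the prevalence of nuclear F-actin. We can say that about 60% of cells had filaments overlapping the nuclear area, but the true prevalence is probably much lower and cannot be recovered from these images. To measure it, we need z-stacks at about 0.3 µm steps with a 1.3 to 1.4 aperture objective and a lamin stain, counting only filaments enclosed by the lamina in orthogonal views.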